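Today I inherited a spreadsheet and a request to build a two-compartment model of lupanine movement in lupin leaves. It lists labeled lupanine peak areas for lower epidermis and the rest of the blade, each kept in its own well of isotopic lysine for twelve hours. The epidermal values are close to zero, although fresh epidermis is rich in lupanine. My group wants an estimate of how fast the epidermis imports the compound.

The import rate depends on what I enter for local synthesis. If I enter zero, the model must explain the entire epidermal pool by transport. I cannot justify that zero, because lupin epidermis kept in medium can lose nearly all its alkaloid in a few hours. I might even get the direction of flow backward. I will pull the unlabeled peaks from the raw files and compare them with fresh tissue. Adding back whatever is in the wells would not correct for dead cells or degraded product.

The model needs data from leaves that stayed whole during feeding. I will request petiole feeding with 5 mM labeled lysine, with triplicate leaves peeled and frozen only when sampled at 0, 6, 10, 18 and 24 hours. For each compartment, I need labeled lysine to assess delivery, plus labeled and unlabeled lupanine, all normalized to mass and internal standard.

An early lead in both labeled amount and labeled share of total lupanine would suggest the source. Those curves cannot exclude rapid import, so I also want early mass spectrometry images before fitting any transport term.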